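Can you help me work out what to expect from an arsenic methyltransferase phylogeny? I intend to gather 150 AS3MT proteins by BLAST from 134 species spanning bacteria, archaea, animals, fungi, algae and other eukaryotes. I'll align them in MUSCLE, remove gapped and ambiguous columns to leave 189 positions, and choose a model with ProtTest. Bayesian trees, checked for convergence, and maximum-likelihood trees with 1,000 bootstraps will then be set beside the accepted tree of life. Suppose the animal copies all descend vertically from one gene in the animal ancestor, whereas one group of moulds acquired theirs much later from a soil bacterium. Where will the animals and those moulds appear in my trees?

Let's draw the gene's history inside the species tree. If every animal copy descends from one ancestral gene, we can trace them all back to a single stem. The mould copies have a different history: until the transfer, their gene was evolving in bacteria, so their closest relatives are bacterial proteins.

Now we ask whether 189 positions can recover that picture. They will probably leave many deep branches unresolved and shuffle some animal groups. However, a much later transfer should leave the mould proteins distinctly similar to those of the donor lineage, which is an easier signal to recover. Noise or unequal rates would have to be severe to move them back among vertically inherited eukaryotic copies.

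We also have to consider sampling, since our 134 species probably omit the actual donor. That would lengthen the mould stem and limit how precisely we can name the source, but reasonably close bacterial relatives should still reveal the transfer.

So in both the Bayesian and likelihood trees, we expect the animals to form one clade, with its well-supported branches broadly following accepted animal relationships. The moulds should form their own cluster nested among bacteria, beside the donor's closest sampled relatives and away from any fungi retaining a vertically inherited copy. They should therefore lose the position near animals that the tree of life gives them. We cannot predict the animal clade's own neighbour from this supposition, because vertical descent within animals leaves open where their ancestor got the gene.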